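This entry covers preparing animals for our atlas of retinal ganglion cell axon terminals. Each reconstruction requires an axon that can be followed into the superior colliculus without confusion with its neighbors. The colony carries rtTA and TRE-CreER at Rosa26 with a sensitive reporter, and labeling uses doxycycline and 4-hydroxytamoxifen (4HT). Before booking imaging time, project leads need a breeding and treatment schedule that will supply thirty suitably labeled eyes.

1. Record the plug date and begin doxycycline at E2–E4. This step largely determines whether there will be axons to reconstruct. Left idle past about E5, the Tet promoter can lose inducibility, probably through silencing, and additional 4HT will not compensate. Dosing from conception permits recombination without 4HT.
2. Pilot 1 mg/mL in drinking water, continuing until the day after injection. This concentration has not been optimized.
3. Inject 4HT intraperitoneally once at E10–E12. Vary only this dose, so that differences in density are interpretable.
4. Run doxycycline-only litters to reveal background, and litters given doxycycline from conception plus 4HT to show that the system works.
5. Score retinas before processing brains, looking for 1–50 cells and confirming that the axons are separable. If all are blank, review step 1 first.
6. Divide thirty by the pilot's usable fraction and collect at least that many eyes across several litters, because even good schedules leave some blank.
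7. Repeat the pilot for each new reporter, because sensitivity varies widely and the timing evidence is limited.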